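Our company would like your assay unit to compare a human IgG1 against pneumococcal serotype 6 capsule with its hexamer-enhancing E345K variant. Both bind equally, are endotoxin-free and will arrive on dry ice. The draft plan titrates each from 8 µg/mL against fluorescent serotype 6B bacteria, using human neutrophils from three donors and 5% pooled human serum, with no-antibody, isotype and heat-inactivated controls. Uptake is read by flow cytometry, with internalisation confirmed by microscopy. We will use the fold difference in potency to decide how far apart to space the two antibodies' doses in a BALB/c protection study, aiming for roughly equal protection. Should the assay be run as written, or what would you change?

If the variant comes out far more potent, what could have produced that gap? Binding is equal and endotoxin is absent, so I can dismiss better coating and contaminant activation of neutrophils. Bacteria stuck to the cell surface would look like uptake by flow, but microscopy covers that. Pooled human serum may carry anticapsular antibody and raise the baseline, though the no-antibody control would reveal it. As a comparison in a human system, this looks sound to me.

But the number will set doses in mice, so I need to ask whether the gap belongs to the antibodies or partly to the reagents. E345K promotes Fc contacts on the bacterial surface, improving C1q recruitment and C3 deposition. Its advantage therefore depends on the complement available and on how much the parent already achieves through Fc receptors. Human IgG1 does engage mouse receptors and mouse complement, but with a different balance, and mouse classical pathway activity is comparatively weak. A large advantage with human components could shrink or otherwise shift in BALB/c animals.

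Do the controls catch this? Heat inactivation shows whether the effect needs human complement, and three donors show variation among people. Neither tells me anything about mice. If I overestimate the gap, the variant gets underdosed and appears to protect poorly. Swapping only the serum would leave the wrong Fc receptors, so both components need to match the host. Mouse complement also loses activity easily, which could falsely erase the difference. Even a matched assay omits antibody clearance and macrophages.

I would change the assay to BALB/c neutrophils and BALB/c serum, keeping the titration, controls and readouts, and base dose spacing on that ratio. Use the serum fresh and keep it cold to preserve complement. I am fairly confident this is the better guide: the human ratio risks misplacing the doses, though I cannot say by how much, and even the mouse ratio will only approximate equal protection.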